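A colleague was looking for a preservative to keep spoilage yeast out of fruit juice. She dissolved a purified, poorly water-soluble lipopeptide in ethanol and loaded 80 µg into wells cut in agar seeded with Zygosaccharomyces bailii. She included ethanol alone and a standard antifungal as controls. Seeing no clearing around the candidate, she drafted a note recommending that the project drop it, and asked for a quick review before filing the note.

Most people would first try loading more, but she should also load far less. A hydrophobic peptide can inhibit at a modest dose and leave no zone at tenfold more, so her blank does not establish inactivity. Whether this happens with yeast is unknown.

She can check by running serial dilutions from 80 µg down to about 0.05 µg, using one stock and equal ethanol volumes. If zones appear, twofold steps should locate the lowest active, best and highest active doses. The recommendation should wait for those plates.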